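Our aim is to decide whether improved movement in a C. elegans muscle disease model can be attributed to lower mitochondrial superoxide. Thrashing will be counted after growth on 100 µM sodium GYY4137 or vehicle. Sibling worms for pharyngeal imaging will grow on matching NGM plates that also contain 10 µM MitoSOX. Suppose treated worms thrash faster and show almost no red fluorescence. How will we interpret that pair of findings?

We will accept the movement result, but will not attribute it to lower superoxide on these images alone. Sodium GYY4137 can quench MitoSOX on a shared plate, probably leaving the worms too little working probe. A real decline could accompany this, and the images cannot distinguish the two. Thrashing involves no dye and will be analyzed as collected.

Whether the images enter the analysis will depend on a test without animals.

1. We will prepare seeded plates in four conditions, crossing donor or vehicle with the presence or absence of dye. The order of mixing and the incubation period will match the imaging experiment.
2. Each dye condition will be corrected by subtracting its own dye-free background. If the dye control is too dim for comparison, both dye conditions will receive identical oxidation.
3. Lower corrected fluorescence with donor will exclude all co-exposure images from the mechanistic analysis, including any correlation with thrashing. Otherwise we will retain them, while still requiring a second method to confirm a signal so close to background.

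Following an exclusion, we will attempt a replacement measurement.

4. Worms will receive donor or vehicle on plates without dye. A subset of vehicle worms will meet the donor briefly, immediately before washing, to reveal carryover.
5. All groups will be washed, stained on donor-free plates with 10 µM MitoSOX, cleared for 1 hour on seeded dye-free plates, and imaged at the terminal pharyngeal bulb.
6. The briefly exposed subset must match the vehicle group. Agreement will not rule out interference from internalized donor, or fading of the treatment effect during staining.

Because this replacement is not an established fix, we will turn to an independent redox sensor, itself validated with the donor, if we cannot validate it. Without a validated measurement, we will report that movement improved and that the role of superoxide remains undetermined.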